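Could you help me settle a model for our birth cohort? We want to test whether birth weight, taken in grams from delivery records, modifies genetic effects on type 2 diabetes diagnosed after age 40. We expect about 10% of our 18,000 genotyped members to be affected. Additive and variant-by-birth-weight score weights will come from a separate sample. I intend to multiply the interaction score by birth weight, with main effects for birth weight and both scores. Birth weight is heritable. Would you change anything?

Keep recorded birth weight in the product, and fit this logistic model:

diabetes ~ additive score + interaction score + birth weight + interaction score×birth weight + covariates

A heritable exposure creates false positives when the outcome substantially modifies genetic effects on that exposure, which puts the outcome inside the product. Birth weight is fixed decades before this disease begins, so your direction is known. With your three main effects, the binary-outcome test is calibrated, and for a continuous exposure it is more powerful than substituting a birth weight polygenic score. Go ahead as planned.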